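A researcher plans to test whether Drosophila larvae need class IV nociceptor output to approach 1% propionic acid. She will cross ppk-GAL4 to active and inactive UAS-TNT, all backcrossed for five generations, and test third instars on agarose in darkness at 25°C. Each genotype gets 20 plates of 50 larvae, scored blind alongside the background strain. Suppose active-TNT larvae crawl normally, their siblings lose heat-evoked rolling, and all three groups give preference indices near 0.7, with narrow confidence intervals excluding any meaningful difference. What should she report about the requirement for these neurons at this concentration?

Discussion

The inference requires that the neurons were blocked and that the assay could have revealed a loss of attraction. Begin with the block. Weak driver expression could leave transmission intact and produce a false negative, but siblings expressing active toxin lose heat-evoked rolling, a behaviour that depends on these same class IV cells. Testing siblings is appropriate because it verifies the genotype's effect without heating the animals used for preference.

Next consider what the toxin leaves untouched. It cleaves neuronal synaptobrevin and suppresses evoked chemical transmission, while electrical coupling and some other release can persist. For that to conceal a requirement, acid attraction would have to travel through a spared route while rolling used the blocked one. Nothing stated suggests such a division, and olfaction already offers a straightforward way to approach a volatile fermentation acid. Naming the manipulation in the conclusion covers this limit.

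Then ask whether a defect could be hidden by the measurement. On the usual two-sided index, 0.7 corresponds to about 85 percent of larvae on the acid side, leaving plenty of room for a fall. A strong stimulus might mask a contribution that matters near detection threshold, but the question concerns necessity at 1%, so a dilution series would answer something else. Larvae sharing a plate may influence one another, yet twenty plates per genotype provide ample independent replication, and the narrow intervals support equivalence rather than merely failing to show a difference.

Finally, an unrelated difference between strains would have to cancel a real deficit almost exactly. Normal crawling, five generations of backcrossing and agreement with both the inactive toxin and the background strain make that implausible, while darkness removes any contribution from these neurons' light sensitivity.

She should therefore report, with high confidence, that TNT-sensitive synaptic output from class IV nociceptors is not required for third instars to approach 1% propionic acid under these conditions. The preference intervals and the rolling result support that statement without further experiments.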